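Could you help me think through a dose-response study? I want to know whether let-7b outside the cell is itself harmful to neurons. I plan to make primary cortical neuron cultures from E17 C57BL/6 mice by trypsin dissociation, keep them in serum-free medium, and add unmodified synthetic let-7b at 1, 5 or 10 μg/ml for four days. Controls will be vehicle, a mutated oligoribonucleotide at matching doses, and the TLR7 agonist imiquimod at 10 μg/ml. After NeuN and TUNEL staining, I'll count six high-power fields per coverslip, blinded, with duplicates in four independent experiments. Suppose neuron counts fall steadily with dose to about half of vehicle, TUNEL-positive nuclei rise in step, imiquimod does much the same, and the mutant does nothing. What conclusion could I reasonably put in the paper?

The main interpretive question is which cell responds to the RNA. Microglia express TLR7 and can release neurotoxic mediators, so indirect killing could produce this pattern, including the imiquimod response. However, they would have to be numerous or active enough to kill half the neurons in four days. E17 cortex contributes few microglia, and serum-free neuronal medium discourages their expansion. They might amplify the injury, but are unlikely to be its main source. Iba1 and GFAP staining of spare coverslips would document the culture's composition.

A second possibility is nonspecific toxicity from micromolar-range RNA, its breakdown products or synthesis residues. This should also appear with a similarly prepared mutant at matching doses, so the inactive mutant largely dismisses it. Likewise, stressed neurons can lose NeuN without dying, but the parallel rise in TUNEL makes marker loss alone a poor explanation.

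The paper could reasonably conclude that extracellular let-7b is sufficient to cause dose-dependent, sequence-dependent neuronal death in primary mouse cortical cultures, reducing neuron numbers by about half at 10 μg/ml over four days. Direct action on neurons is the likeliest reading. The resemblance to imiquimod is consistent with TLR7 involvement, although claiming that the receptor is required would need Tlr7-deficient neurons. The conclusion applies to the concentrations tested and does not establish that endogenous let-7b reaches harmful levels in the brain.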